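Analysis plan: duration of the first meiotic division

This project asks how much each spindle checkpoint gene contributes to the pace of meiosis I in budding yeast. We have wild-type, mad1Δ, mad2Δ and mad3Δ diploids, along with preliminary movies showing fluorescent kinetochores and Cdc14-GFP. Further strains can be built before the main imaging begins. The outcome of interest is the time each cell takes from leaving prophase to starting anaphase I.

Anaphase I will be defined by bulk Rec8 loss, using new Rec8-GFP Mtw1-tdTomato strains. Cdc14 is unsuitable because mad1Δ and mad2Δ cells often release it before their kinetochores split, which would overstate their acceleration.

Each cell will receive three times:

1. Prophase exit, t0, is when dispersed kinetochores recluster.
2. Metaphase I entry, t1, is when the cluster divides.
3. Anaphase I onset, t2, is the first frame of abrupt, sustained Rec8 loss, disregarding the persistent pericentromeric signal.

Any intensity threshold will be calibrated against poleward separation in pilot movies of every genotype, then fixed as one rule.

We will report t1 − t0 and t2 − t1 beside the total, because mad1Δ and mad2Δ lengthen the former while shortening the latter.

In the Cdc14 movies, we will plot release time minus splitting time. Cells with negative values will be retained, since excluding them would selectively discard affected mutants.

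The mad3Δ strain shortens metaphase while preserving event order, so effects absent from it will not be attributed to checkpoint loss.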